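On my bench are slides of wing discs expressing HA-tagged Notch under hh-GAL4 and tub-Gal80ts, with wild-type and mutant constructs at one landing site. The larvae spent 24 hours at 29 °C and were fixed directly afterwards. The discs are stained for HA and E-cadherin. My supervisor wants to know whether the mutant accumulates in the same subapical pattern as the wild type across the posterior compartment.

The key step is to take matched stacks through the subapical region, using E-cadherin to find the level and anterior cells to judge background. Had the induction lasted only about two hours, I would be hunting for isolated cells with Notch still in perinuclear ER, and a missing honeycomb would mean little. These larvae had a full day, ample time for that pattern to build up. I will therefore compare the posterior honeycomb between genotypes in the ordinary way, with identical settings across several discs, and report it as accumulated protein.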